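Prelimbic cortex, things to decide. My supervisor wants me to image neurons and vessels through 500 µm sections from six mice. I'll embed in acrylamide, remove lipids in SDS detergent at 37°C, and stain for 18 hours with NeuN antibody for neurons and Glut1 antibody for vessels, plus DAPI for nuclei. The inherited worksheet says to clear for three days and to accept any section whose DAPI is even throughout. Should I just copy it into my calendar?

No, two things need attention. In mouse cortex handled like this, both antibodies stain less deeply after three days of clearing than after two. Meanwhile DAPI looks unchanged, so the worksheet would have me accept sections with poorly labeled interiors. I'll pencil in two days and judge the antibody channels themselves.

Since this doesn't come out the same in every lab, I want to see it with our reagents. I'll take adjacent sections from one mouse and clear them for one, two and three days, staggering the starts so that they finish together. They'll get the same wash and the same 18-hour stain.

Then I'll collect top-to-bottom stacks without touching the settings. For each antibody, I want the brightness above background and the depth at which it sinks to half its maximum. A faint stain can have a flat profile, so the depth figure alone could fool me.

If three days holds up on both measures, the worksheet's timing stays. If not, all six mice get the best shorter time that lets me image the center.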